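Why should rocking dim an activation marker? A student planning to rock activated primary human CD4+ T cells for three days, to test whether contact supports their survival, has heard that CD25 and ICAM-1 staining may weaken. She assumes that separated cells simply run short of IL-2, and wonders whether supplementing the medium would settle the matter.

Surface CD25 and ICAM-1 can fall below static levels even when the medium contains 50 IU/mL IL-2, so supplementation is no guarantee. The cause is unresolved. Motion may break up clusters held by ICAM-1 and LFA-1 and so reduce local IL-2 exchange. Alternatively, transfer from 24-well to 12-well plates for rocking gives cells about twice the area, which might suffice without movement. Findings vary among laboratories, and neither the size of the drop nor a general loss of activation is established.

The student should therefore divide each donor's activated cells between identical stationary and rocked plates, matching volume, density and feeding, and include her customary plate if it differs. She should stain both markers at the split, on day two and on day three, comparing intensity across all live cells, since dimmer cells may still score as positive.

Stable markers let her keep her planned survival comparison. A shift due only to format calls for matched plates. A shift with rocking means reporting that agitation and cell state, besides contact, may explain survival differences.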